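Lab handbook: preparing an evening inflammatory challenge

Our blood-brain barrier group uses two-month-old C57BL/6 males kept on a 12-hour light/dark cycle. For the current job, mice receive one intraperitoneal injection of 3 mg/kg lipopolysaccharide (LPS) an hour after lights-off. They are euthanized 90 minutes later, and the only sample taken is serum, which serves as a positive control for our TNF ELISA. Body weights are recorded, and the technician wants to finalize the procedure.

Single injections can fail when you need survivable fluorescein leak into the brain, because 3 mg/kg does little and 5 mg/kg can kill. That work calls for 2 mg/kg on two successive evenings, piloted locally because laboratories report mixed results. This job needs only early serum TNF, so proceed as written.

1. Inject once, because one dose readily induces TNF.
2. Monitor the mice and collect blood at 90 minutes, because TNF peaks around then.
3. Assay beside serum from vehicle-treated mice, because LPS potency varies by lot.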